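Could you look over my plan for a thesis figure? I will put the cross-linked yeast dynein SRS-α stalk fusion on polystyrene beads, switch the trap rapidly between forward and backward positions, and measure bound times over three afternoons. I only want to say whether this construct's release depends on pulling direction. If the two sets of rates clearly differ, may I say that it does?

Yes, you may. The case that calls for caution is the mouse fusion without cross-linking, where jumps give faster forward release but slow ramps reveal no detectable difference. An uncharacterized construct would likewise deserve both assays. Yours is the cross-linked yeast fusion, whose asymmetry persists with slow ramps, so your qualitative claim does not rest on jumps alone. Spend the three afternoons as intended. Confirm each microtubule's orientation, compare the two directions at equal force, describe your loading procedure in the legend, and present a clear difference as direction-dependent release.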